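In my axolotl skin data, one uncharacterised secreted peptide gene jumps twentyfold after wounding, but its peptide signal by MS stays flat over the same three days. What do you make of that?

My best bet is that the peptide is being secreted or broken down as fast as it is made. Tissue MS measures the standing pool, and wounded skin can discharge its glands while transcribing hard to refill them. A large existing store could also hide new synthesis.

First check the normalised counts across animals, since twentyfold from almost nothing may still be very little. Unless the libraries are 3′-tag, view the coverage and confirm that the rise holds over the coding sequence alone, as reads in a long 3′ UTR can inflate a gene's count without more peptide-coding RNA. Then inspect the MS peak for matching fragments and a response to dilution, because background and a saturated signal both look flat.

If those hold, run targeted MS on tissue and a small volume of bathing medium from wounded and unwounded explants, with a heavy-labelled standard added at collection. Use low-bind tubes, add protease inhibitors and acidify promptly. A rise in the medium supports secretion, while a rise only when inhibitors are present during incubation suggests degradation.

You may also be tracking the wrong product, as wounding can change processing. Search again without enzyme specificity, allowing amidation and pyroglutamate, and try a tryptic digest to catch the precursor. Extend sampling to days 5, 7 and 14 in case production simply lags.

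If every form stays flat, polysome profiling will test whether the message is translated. Save some tissue for in situ hybridisation too, since induction confined to the wound edge is easily diluted in a whole biopsy.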